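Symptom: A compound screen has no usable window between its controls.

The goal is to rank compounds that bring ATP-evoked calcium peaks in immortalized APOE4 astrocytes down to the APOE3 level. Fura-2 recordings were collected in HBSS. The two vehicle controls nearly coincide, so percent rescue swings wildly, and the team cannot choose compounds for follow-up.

Remedy: Record again with 10% fetal bovine serum in the washes, bath, compound dilutions and ATP. Just 2-5 minutes without serum or its lipoproteins lifts APOE3 peaks to APOE4 height, collapsing your denominator. Allow 20-30 minutes in serum after loading, then calculate percent rescue as 100 × (APOE4 vehicle − APOE4 treated)/(APOE4 vehicle − APOE3 vehicle). Evidence beyond one pair of lines is lacking, so before ranking anything, confirm a gap of roughly two- to threefold that closes in separate serum-free controls.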